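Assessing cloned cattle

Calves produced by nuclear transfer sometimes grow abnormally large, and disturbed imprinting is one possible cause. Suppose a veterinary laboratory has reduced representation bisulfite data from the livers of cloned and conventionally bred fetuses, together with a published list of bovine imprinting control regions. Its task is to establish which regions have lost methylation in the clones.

Listed coordinates are approximate. A deeply sequenced patch of imprinted DNA can lie just outside them, so simple overlap may discard most of the evidence. First display every covered CpG within, between and 1–2 kb around the intervals. Join or lengthen intervals wherever adjoining sites are consistently about half methylated in controls and severely demethylated in affected clones. Go no further than that pattern, because blanket padding admits nonimprinted DNA. Average all sites adequately covered in every fetus, report both original and revised scores, and verify important changes in other animals.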